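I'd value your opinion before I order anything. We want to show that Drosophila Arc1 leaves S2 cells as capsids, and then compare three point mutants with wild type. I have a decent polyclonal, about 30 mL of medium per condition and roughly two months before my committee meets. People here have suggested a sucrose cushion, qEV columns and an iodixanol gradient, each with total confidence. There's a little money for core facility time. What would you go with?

I'd use the cushion to compare mutants and iodixanol to validate wild type. Skip qEV, which won't separate capsid-containing vesicles from others.

1. Clear medium at 2,000 g, filter at 0.45 µm and pellet through 20% sucrose (150,000 g, three hours, 4°C).
2. Blot pellets and lysates from three independent cultures, checking viability. S2 cells can express their own Arc1, so include untransfected and RNAi controls, and tag the constructs if it interferes.
3. Run wild type overnight on 10 to 50% iodixanol, and test peak fractions with protease, with and without detergent, for membrane enclosure.
4. Spend the core money on electron microscopy of that peak and your most interesting mutant, looking for roughly 40 nm shells. Book now, and include mild detergent treatment, since vesicles can hide capsids in negative stain.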